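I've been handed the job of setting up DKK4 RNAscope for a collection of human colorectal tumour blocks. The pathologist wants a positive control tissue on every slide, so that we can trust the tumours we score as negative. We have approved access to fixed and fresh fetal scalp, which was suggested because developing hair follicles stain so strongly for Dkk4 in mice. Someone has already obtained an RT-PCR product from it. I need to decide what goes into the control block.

The usual approach is to choose a tissue from the mouse pattern and confirm it by PCR, but here that would give me a positive control that doesn't stain. Uncultured human fetal placodes have essentially no visible DKK4, although they express other WNT targets. A PCR product needs only a few transcripts. I might discard a perfectly good probe.

I'll induce the target instead. Fresh scalp goes onto filters in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2, for about 20 hours at 37°C. I'll embed it beside a vehicle-treated piece and an uncultured piece, matching the tumours' fixation as closely as possible.

I expect clear, faint and no signal, in that order. EDAR on the next section will tell me whether the uncultured piece contains placodes and preserved RNA. If the stimulated piece is blank, I'll investigate both probe and ligands before scoring patients.

The skin evidence is limited, so I'll pilot the block. It predicts nothing about the tumours, which each need their own RNA quality check.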